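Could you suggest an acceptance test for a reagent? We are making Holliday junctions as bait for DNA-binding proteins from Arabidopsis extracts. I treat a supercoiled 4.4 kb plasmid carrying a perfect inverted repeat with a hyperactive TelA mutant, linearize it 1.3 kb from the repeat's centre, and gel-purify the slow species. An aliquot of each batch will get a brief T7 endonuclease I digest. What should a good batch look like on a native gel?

Expect mainly 3.1 and 1.3 kb bands. Junctions made this way tend to separate into individual arms, as though all four strands were cut, even in brief digests. Demanding strong textbook two-arm products at 4.4, 6.2 or 2.6 kb could make you discard good bait.

Accept a batch when the slow species converts into those arms, provided that neither junction incubated without nuclease nor nuclease-treated unreacted linear plasmid yields them. The evidence for this pattern is qualitative and limited to one resolvase system, so check your first batches before specifying band proportions.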